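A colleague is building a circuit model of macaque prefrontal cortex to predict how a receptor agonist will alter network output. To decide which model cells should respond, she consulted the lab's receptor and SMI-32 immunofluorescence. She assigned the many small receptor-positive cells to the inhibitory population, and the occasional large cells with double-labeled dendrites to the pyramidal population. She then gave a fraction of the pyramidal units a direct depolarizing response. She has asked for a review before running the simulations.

The direct pyramidal response is the assumption to examine first. It rests entirely on a small SMI-32-positive subset, and that antibody also marks dendrites of some large multipolar neurons, probably interneurons. However rare, they could constitute the whole subset. The model would then be exciting output cells where the agonist actually recruits inhibition, which could reverse its prediction. Good antibody controls offer no protection against misidentifying truly labeled cells, and SMI-32 favors large neurons, so their size is little reassurance.

She should relabel the subset "large SMI-32-positive neurons of undetermined type" and avoid treating it as even tentatively pyramidal. Next, she should review the overall receptor pattern. Unlabeled pyramids beside scattered, labeled multipolar cells would point toward interneurons.

Most of her effort belongs in two tests. One is to connect each double-labeled dendrite to its soma in the confocal volumes. A pyramidal body with a dominant apical dendrite toward the pia passes, several roughly equal radiating dendrites indicate a multipolar cell, and orphan segments get no assignment. The other is to stain the same prefrontal area for the receptor with neurogranin or CaMKIIα and see whether the overlap returns. She should reuse the original receptor antibody and protocol. Should host species require a replacement, she must establish that it still reveals the large cells, because dimmer staining can erase overlap.

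GAD67 and parvalbumin staining, ideally combined with SMI-32, will test interneuron identity. Only direct labeling warrants "GABAergic," although missing somatic GAD67 does not exclude it.

If both main tests indicate pyramidal cells, the model term has anatomical support. If both oppose it, she should remove the term and describe the cells as multipolar neurons, probably interneurons. If they conflict, she should declare the assignment unresolved and simulate both versions. Evidence for this confusion is limited and qualitative, so her own sections must decide the matter for this receptor.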